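When does a correction create an error? Chemists detecting chlorine with lead-bearing ions may divide their signal by the supply of those ions. Phosphorus cuts that supply more than the signal, probably because its products remain reactive, so chlorine comes out too high.

Ecologists may identify torpor, a bat's energy-saving chill, by comparison with its skin temperature before takeoff. In cool climates the skin can still be cold then, and real torpor goes uncounted. Both methods trust a reference that circumstances have moved.

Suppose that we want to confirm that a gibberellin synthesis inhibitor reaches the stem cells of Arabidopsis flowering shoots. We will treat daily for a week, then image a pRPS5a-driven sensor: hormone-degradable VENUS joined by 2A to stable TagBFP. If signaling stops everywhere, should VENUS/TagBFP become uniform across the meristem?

That expectation requires the two signals to keep the same proportion everywhere, and otherwise a pattern outlasts its supposed cause. TagBFP is our ion supply or takeoff temperature, trusted across the whole dome.

Expect a central dip to remain. This reporter has one even without its degradation tag, for unknown reasons. We could mistake it for persistent stem-cell signaling and reject an effective drug.

Map a matched nondegradable line first, treated and untreated, with identical imaging. Compare each plant's center with its periphery. If signaling has stopped, the treated sensor's dip should resemble the treated control's. Only a convincingly deeper dip points to extra signaling left at the center.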